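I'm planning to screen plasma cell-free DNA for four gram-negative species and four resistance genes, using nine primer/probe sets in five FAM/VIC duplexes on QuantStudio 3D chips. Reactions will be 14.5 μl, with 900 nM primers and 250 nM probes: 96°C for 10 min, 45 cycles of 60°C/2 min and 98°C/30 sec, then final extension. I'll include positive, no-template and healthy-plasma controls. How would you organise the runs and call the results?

The straightforward approach is five chips per plasma extract, reading FAM and VIC separately, and your concentrations and cycling are ordinary for this platform. I assume the ninth set is an internal control. With 24 chips per thermal cycler run, a full set of three controls takes 15, so I'd characterise several healthy plasmas first, then run two patients alongside positive and no-template chips for each duplex, rotating healthy plasma through the spare positions.

Could one assay hide its partner? Competition needs both templates in the same well. Each chip has about 20,000 wells, and bacterial cell-free DNA is usually scarce. Even 1,000 copies of one target would occupy only about 5% of them, leaving about 95% of its partner's molecules to amplify alone with their own reagents. It would take near saturation to conceal a target, and that would be obvious on the plot. Primers could still interact regardless of template, but an interaction bad enough to erase a signal would also spoil that duplex's positive control, which you are already running.

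For calling, I'd check loading and the number of qualified wells, then set each channel's threshold between the control clusters, counting double-positive wells towards both targets. Use the no-template and healthy-plasma results to set a limit of blank for each assay, and call a target positive when it exceeds that limit with at least about three well-separated positive wells. Repeat borderline results, and require a working internal control before reporting a target as not detected. Convert the Poisson-corrected concentrations to copies per millilitre of plasma using your template, elution and plasma volumes, and report species and resistance genes separately.

At these concentrations, partitioning keeps the paired assays effectively independent, so I'd run the five duplexes as planned.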